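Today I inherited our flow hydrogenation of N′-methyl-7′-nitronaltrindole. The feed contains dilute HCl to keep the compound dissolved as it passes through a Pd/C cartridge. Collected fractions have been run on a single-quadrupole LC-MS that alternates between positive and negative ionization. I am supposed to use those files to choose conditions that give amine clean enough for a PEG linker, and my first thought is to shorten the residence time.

The peaks in these files arise from everything that meets in the cartridge, including the acid. A phenolic morphinan exposed to Pd/C, hydrogen and HCl can emerge as a chlorinated amine, probably substituted on its phenol ring. If I blame every impurity on over-reduction and just pump faster, I leave the chlorine source in the feed.

I will start with the positive scans. My amine belongs at m/z 444.2, so its monochloro derivative belongs at 478.2, accompanied by 480.2 in a ratio near 3:1. Those two traces should rise and fall together, normally apart from the target. The negative scans could fool me, since ordinary product carrying a chloride adduct also gives 478 and 480.

The precedent is slight and gives me no level to expect in flow. I will therefore check each fraction and purify any affected ones before their chlorinated amine can react with the linker. Then I will flush the lines, fit a fresh cartridge, feed the free base with acetic acid, and look for the pair again.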